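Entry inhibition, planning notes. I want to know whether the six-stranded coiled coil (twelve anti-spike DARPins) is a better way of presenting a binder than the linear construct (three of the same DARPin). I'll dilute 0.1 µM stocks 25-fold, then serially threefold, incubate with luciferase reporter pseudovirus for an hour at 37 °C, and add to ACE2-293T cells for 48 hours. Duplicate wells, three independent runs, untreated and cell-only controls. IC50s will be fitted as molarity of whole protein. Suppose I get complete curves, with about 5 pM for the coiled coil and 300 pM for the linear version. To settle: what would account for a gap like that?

If I ended up wrongly crediting the scaffold, with clean untreated and cell-only wells, where would the mistake have been? My first suspect is the unit, since each coiled coil carries four times as many binders. Per DARPin, the IC50s become 60 pM and 900 pM. Counting domains thus explains fourfold of the sixtyfold gap and leaves fifteenfold, so it cannot be the whole story.

Next I wonder whether the nominal concentrations could mislead me. The linear protein might be partly inactive or lost to plastic during dilution, and neither control would reveal it. But erasing the remaining gap would require losing about 93% of it while the coiled coil was spared. That is unlikely for stable DARPins diluted in serum-containing medium. The series itself suits the question: starting at 4 nM, it passes 300 pM after two to three steps and 5 pM after about six.

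Finally, 5 pM is low enough that spike in the inoculum could deplete the inhibitor, or binding might not finish within the hour. Both would tend to make the stronger inhibitor look weaker, so they would compress the gap and could not readily create it.

I would therefore read the result as a real advantage, about sixtyfold per molecule and fifteenfold per DARPin, most likely from avidity. Once one DARPin attaches, its many neighbours are held at high local concentration, ready to engage other sites on the same or adjacent spikes and to rebind before the assembly escapes. Its bulk may also obstruct ACE2 access, and it may cross-link particles. I would report both figures and conclude that the coiled coil is the more potent presentation in this assay. Attributing that specifically to its geometry, as distinct from its higher valency, would take a comparison at matched valency.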